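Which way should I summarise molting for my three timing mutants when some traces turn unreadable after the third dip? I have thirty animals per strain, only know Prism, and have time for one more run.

Summarise timing through the third molt, and report what follows as a separate outcome. In Prism, plot each animal's molt and intermolt durations as dots with medians, comparing mutants with wild type by Kruskal-Wallis and Dunn's tests within each run.

Then make a stacked bar per strain showing fourth dip, clearly no fourth dip, rise replacing the dip, and otherwise unreadable, using all thirty animals. Don't drop the last two groups or count them as three molts, since they may be your most affected worms. A steep rise there can mark a fourth molt with failed shedding of the pharyngeal cuticle. Add a few representative traces.

Use the last run as a repeat with genotypes interspersed. Soon after traces deteriorate, recover affected and normal animals from their wells and check by DIC for cuticle stuck at the mouth, vulval rupture or progeny. Count confirmed shedding failures as attempted fourth molts. Follow a dozen siblings per strain on agar too, though they may molt normally if the defect is specific to liquid.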